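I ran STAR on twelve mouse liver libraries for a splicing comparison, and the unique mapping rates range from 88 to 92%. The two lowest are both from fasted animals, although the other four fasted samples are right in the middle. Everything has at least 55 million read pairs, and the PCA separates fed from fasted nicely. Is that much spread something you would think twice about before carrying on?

No, I would carry on. Unique mapping of 88 to 92% is good for mouse liver, and a four-point spread is ordinary variation between libraries. With six of the twelve animals fasted, the two lowest would both fall in that group by chance nearly a quarter of the time, and the other four show no consistent shift. Your depth is adequate for the splicing comparison, and the PCA is reassuring.

Keep all twelve, with no correction for mapping rate. When you have your hits, plot inclusion per animal for the best ones and favor those with at least 20 junction reads per sample. Fasting changes liver expression so much that a gene nearly switched off in one group can give noisy inclusion estimates that look like a splicing change.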